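Watching single virus particles fuse requires a flat membrane, which can be made by spreading out a cell's uptake vesicles. I read that vesicles stored at −80°C can give membranes that still bind virus but no longer support fusion, possibly because they assemble badly. The failure can pass for inhibition.

My other reading was on Wnt3a, a signalling protein that partly rides on a serum carrier called afamin. Heat-inactivated serum yields less of that complex, probably through damage to the carrier, although large and apparently active Wnt assemblies remain. Both preparations keep enough of their properties to hide what a routine temperature step has taken.

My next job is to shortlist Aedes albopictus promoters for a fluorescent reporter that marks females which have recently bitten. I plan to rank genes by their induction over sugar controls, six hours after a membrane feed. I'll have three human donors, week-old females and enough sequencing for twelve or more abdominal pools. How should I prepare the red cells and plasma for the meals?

I'm choosing a substitute for living material, and the habitual recipe would heat it. Since each activity in a mixture has its own temperature limit, seeing one survive tells me little about the others.

Good engorgement would reassure me as falsely as normal virus binding does. Promoters that answer to a fragile plasma component would rank too low, and I might discard my best candidate. Unlike the Wnt workers, I have no identified protein to add back. Complement is only a suspect.

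Heating the plasma counts as a treatment of its own. In this mosquito it alters several hundred genes at six hours, most of them downward, and erases the rise in Wolbachia transcripts, although that rests on one population. I'll divide each donor's plasma, keep half fresh, and give half 30 minutes at 56°C. Both get mixed 1:1 with the same washed cells and fed beside sugar, with at least four pools of five abdomens each. I'll rank promoters on the unheated meal.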